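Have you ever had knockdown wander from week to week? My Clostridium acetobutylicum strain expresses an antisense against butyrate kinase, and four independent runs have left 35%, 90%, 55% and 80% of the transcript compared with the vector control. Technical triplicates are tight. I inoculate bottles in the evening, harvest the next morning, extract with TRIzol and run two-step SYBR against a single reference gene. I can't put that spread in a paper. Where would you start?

I'd start with growth phase at harvest. Butyrate kinase expression changes as cultures move from acid to solvent production, and overnight bottles can reach quite different stages by morning. The antisense strain may also grow differently from its control.

Dilute actively growing precultures to the same OD in one batch of prewarmed, reduced medium, then harvest each at a matched exponential OD600, around 0.6 to 0.8. Record pH too. Start from fresh colonies under selection, since serial passage encourages degeneration. Stabilise samples immediately with RNAprotect or cold phenol/ethanol, because oxygen and handling change transcripts within minutes, and bead-beat in the TRIzol for consistent lysis.

Your single reference is the next suspect, as it may also shift with phase. The quickest check is to run two or three other candidates on your existing cDNA, plus adc or ctfA as a marker of the solvent switch. If renormalising shrinks the spread, blame the reference. If the marker differs between paired cultures, suspect timing. Include no-RT controls, since variable DNA carryover can hide knockdown, and repeat DNase treatment if they come within five cycles.

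If three or four matched runs still wander, check plasmid retention, antisense levels and amplicon position. An amplicon wholly inside the targeted region also counts the antisense and its plasmid, while one downstream can understate knockdown because RNA beyond the paired site may survive. Try one primer well inside that region and one outside, which measures the site without amplifying the antisense. Position doesn't matter in every system, so compare this pair with a downstream one on your existing cDNA and report each separately. A butyrate kinase activity assay is the best fallback, since antisense can block translation without removing the transcript.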